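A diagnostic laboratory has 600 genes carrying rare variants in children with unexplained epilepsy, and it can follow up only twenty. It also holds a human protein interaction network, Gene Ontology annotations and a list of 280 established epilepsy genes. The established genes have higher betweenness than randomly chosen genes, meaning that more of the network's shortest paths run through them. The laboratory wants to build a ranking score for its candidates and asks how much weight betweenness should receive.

A disease list grows as faults are found in the processes a tissue depends on, so it fills with a few functions. Each function has its own network position. High betweenness might therefore mark synaptic signalling generally, and the score would promote innocent signalling genes. Neither systematic screening nor degree-matched controls would exclude this.

Before assigning a weight, compare the established genes with non-disease genes of the same functional composition.

1. Choose several dozen broad biological process terms, omitting electronic and interaction-derived annotations.
2. Draw as many annotated non-disease network genes as there are annotated disease genes in the network, leaving out the candidates.
3. For each term, square the difference between the two sets' gene counts, then sum.
4. Propose random single-gene swaps with the pool, accepting only reductions, until the sum plateaus. Swapping is necessary because genes carry several terms.
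5. Repeat for 1,000 sets and compare betweenness quartiles.

If the excess disappears, betweenness has shown no value beyond function and earns no separate weight. If it persists, test its ranking value on held-out disease genes.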